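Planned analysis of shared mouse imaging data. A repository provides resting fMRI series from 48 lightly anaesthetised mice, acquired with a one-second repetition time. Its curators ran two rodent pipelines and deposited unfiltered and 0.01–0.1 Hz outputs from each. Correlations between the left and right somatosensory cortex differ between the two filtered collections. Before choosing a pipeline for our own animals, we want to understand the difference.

The curators' descriptions cannot reveal a step that silently failed, so we will test the files first. For every mouse and pipeline, we will calculate max|filtered − unfiltered|, treating zero as an ineffective option. Spectra will establish which collections are really attenuated above 0.1 Hz.

If filtering differs, we will band-pass both verified unfiltered collections identically and measure how much of each animal's pipeline gap in arctanh(r) survives. Effect sizes from humans may not apply to mice. Only then will we test documented differences, one at a time, against the remainder.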